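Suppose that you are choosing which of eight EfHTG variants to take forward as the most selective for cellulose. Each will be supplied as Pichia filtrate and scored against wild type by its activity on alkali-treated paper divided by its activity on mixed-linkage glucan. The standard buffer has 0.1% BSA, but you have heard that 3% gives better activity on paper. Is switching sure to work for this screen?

For wild-type filtrate, yes: percent-level BSA substantially raises paper activity and changes soluble activity little. Variants may respond by different amounts, so check them before choosing a winner.

1. Assay wild type and every variant on both donors at 0.1% and 3% (w/v) BSA. A ranking made only at 0.1% could confuse sensitivity to low BSA with donor preference.
2. Use triplicates, heat-inactivated blanks and one lot of treated paper, because cellulose form strongly affects activity.
3. Divide net paper activity by net glucan activity at each level. This reveals whether BSA changes the order of the variants.
4. Where paper activity rises, titrate BSA, including the soluble donor if that rises too. Try the lowest level that is near-maximal for all the responding enzymes, since a fair ranking needs one shared buffer.
5. If material is too scarce for these checks, run everything at 3%, which is a reasonable working level.
6. Take forward the variants whose ratios exceed wild type at the shared higher level, and record that concentration with every score.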